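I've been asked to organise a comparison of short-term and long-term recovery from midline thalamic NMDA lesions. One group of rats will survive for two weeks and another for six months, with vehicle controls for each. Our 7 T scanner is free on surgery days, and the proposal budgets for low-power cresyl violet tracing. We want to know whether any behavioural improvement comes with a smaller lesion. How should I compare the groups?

The two survival times worry me most. Cresyl violet tracing gives roughly half the volume seen with the neuronal marker NeuN, and it reads smaller after months than after two weeks. I could mistake that for recovery. A scan from surgery day won't serve as a baseline size either, since the bright region averages about five times the final lesion and varies widely.

That scan does tell successes from failures. I'll take T2-weighted images at one hour and flag rats with little or no brightness as probable misses. For size, I'll cut 40 µm sections, outline the NeuN-free zone on every fourth one and multiply the summed areas by 0.16 mm, sampling more closely if the coefficient of error tops 7%.

Results aren't uniform across labs, so my first NMDA and vehicle rats get a 24-hour scan too, and I'll test my cutoff on later rats. At both survival times I'll trace the two stains blind on neighbouring sections and inspect disputed tissue at high power. The group comparison will rest on NeuN.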